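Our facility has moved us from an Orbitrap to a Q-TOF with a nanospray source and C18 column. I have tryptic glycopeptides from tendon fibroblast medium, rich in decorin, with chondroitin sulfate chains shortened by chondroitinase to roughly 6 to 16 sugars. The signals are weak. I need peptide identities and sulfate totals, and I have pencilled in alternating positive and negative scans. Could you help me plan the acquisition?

Drop the negative scans. They sequence peptides poorly and take time from your weak precursors. Sulfate comes off extensively in the collision cell, but gently sprayed, protonated glycopeptides appear to keep most of it.

1. Spray from 0.2% formic acid at the lowest stable voltage. Keep declustering and transfer energies low, including collision energy during survey scans.
2. Fragment charges 2+ to 7+. Require three b/y ions, the bare peptide or a linker ladder, and m/z 362.11.
3. Take the neutral monoisotopic mass M from the survey scan, since fragments undercount. Remove adducts and other modifications, then calculate sulfates as (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the unsaturated hexasaccharide. Require an integer composition within 10 ppm.
4. Look for bare peptide plus 212.0086 Da, which reveals phosphoxylose mimicking sulfation.

The evidence comes from one setup, so test yours within this run. Decorin should carry roughly one sulfate per GalNAc near the linker. If it falls well short, or lighter forms exactly track heavier ones chromatographically, soften the source and report existing counts as minimums.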